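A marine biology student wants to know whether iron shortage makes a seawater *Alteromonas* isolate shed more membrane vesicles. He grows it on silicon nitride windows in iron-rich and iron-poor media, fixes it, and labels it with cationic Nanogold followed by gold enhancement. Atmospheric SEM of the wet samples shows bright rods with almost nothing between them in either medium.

**Does this show that shedding is rare?**

No. Gold can reveal cells while leaving vesicles faint, probably because tiny surfaces carry too little metal.

**What should he add?**

After enhancement, he should counterstain the membranes in a fume hood with osmium tetroxide–ferricyanide (20 minutes), thiocarbohydrazide (20 minutes), osmium tetroxide (30 minutes), uranyl acetate (overnight, 4 °C) and lead citrate (2 minutes), washing after each.

**When is a low count believable?**

It is believable once identically stained purified vesicles show up. That check matters because the evidence comes from a single, different species.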